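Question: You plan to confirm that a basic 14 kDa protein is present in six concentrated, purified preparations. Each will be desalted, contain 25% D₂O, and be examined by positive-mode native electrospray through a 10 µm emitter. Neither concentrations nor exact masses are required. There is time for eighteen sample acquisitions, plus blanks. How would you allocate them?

Model answer: The samples bring an extra solvent into a sensitive measurement, and accompanying substances can depress a response until the target seems missing. Replication would merely repeat such an error. With D₂O, this happens severely when proteins are detected as negative ions, probably because sodium adducts split the signal.

These spectra, however, will be recorded in positive mode. There, 25% D₂O costs a basic protein roughly half its signal-to-noise, as expected from isotope broadening. That will not conceal the main component of a concentrated preparation, so no slots need go to solvent comparisons or rescue conditions.

I would acquire each preparation three times, using fresh emitters of the planned size, in randomised order with the usual blanks. I would then identify the protein from its charge-state series, allowing for the mass added by deuterium exchange.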